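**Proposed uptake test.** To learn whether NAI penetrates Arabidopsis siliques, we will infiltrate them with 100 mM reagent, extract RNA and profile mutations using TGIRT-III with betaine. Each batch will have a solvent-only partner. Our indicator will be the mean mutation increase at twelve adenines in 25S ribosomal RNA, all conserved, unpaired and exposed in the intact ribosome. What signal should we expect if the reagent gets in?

**Colleague's comments.** Many readers will worry that natural ribosomal modifications cause mutations of their own, but the solvent partner lets you subtract those.

I am more concerned that one kind of site is being asked to speak for all of them. The best indicator under one detection method can be a poor one under another, and a poor indicator makes a successful treatment look like a failure. All twelve of your sites share a base. If it reports weakly, you might decide that siliques exclude NAI, and abandon the tissue or raise the dose needlessly.

You should tentatively expect a modest signal even with good uptake. Adenine earned its reputation in other SHAPE protocols, and with NAI and TGIRT-III it can show the smallest increase of any base. The size of the gap isn't established, so a low value alone demonstrates neither pairing nor failed delivery.

Widen the panel to exposed, unpaired cytosines, guanines and uracils, each with at least 1,000 reads in both libraries. Report the increase separately for each base and check it across replicates. If the other three rise clearly while adenine lags, conclude that the reagent got in.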